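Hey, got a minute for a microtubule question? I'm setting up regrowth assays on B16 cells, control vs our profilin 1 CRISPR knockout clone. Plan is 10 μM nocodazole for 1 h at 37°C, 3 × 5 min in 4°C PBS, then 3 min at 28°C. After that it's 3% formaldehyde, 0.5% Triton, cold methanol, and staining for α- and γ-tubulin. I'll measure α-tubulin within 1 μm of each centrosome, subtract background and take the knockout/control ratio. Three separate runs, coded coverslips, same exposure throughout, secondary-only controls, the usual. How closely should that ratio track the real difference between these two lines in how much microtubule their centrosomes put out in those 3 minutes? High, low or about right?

It should be about right, read as centrosomal nucleation output. Nocodazole followed by cold clears nearly all the existing microtubules, and the cold washes remove the drug while holding back regrowth, so both lines start together. Three minutes at 28°C gives young asters whose signal near the centre scales roughly with microtubule number.

I did wonder about free tubulin retained by fixing before Triton, since that would pull the ratio towards one. But the aster core is much brighter than the diffuse pool, and subtracting nearby cytoplasmic background removes most of it. The circle doesn't count length beyond 1 μm, so describe it as regrowth at the centrosome, with one ratio per run.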